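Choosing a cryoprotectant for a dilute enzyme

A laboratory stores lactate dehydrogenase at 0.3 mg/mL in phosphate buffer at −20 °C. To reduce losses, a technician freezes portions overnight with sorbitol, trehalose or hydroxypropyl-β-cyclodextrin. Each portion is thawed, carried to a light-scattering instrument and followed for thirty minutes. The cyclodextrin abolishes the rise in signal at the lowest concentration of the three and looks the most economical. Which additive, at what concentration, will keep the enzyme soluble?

The recording starts only after thawing, when the enzyme may already have precipitated. Because the largest particles dominate scattering, an additive that halts their growth can abolish the rise while saving almost nothing. The dose that preserves solubility can be tens of times higher, and an apparently weak additive may prove the best.

First, extend the experiment. Freeze each additive at concentrations from well below 1 mM up to tens or hundreds of millimolar. Retain the low doses, which do benefit some proteins, although results vary between laboratories for untested reasons. Polysorbate 80, if included, belongs at about 0.2–0.8 mM.

Second, and most importantly, centrifuge the thawed samples and calculate

precipitated fraction = 1 − A/A₀,

where A is the protein absorbance left in solution and A₀ is that of never-frozen enzyme. Spin all samples alike, remembering that a benchtop run may remove less material than ultracentrifugation. Rank the additives by this fraction and select a concentration at which it reaches zero.

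Third, describe aggregate growth by fitting the initial scattering rates to

v/v₀ = 1/[1 + (L/L₅₀)^h].

Here v₀ is the rate without additive, L is the concentration and h is the steepness. The half-effect concentration L₅₀ does not measure protection, and a value below 1 mM particularly needs comparison with the precipitated fraction.

Fourth, inspect the earliest hydrodynamic radii. Particles that remain near a micron are aggregates already formed. A number-weighted distribution can conceal them behind the more numerous small particles.

Fifth, characterize the surviving enzyme. Sedimentation velocity distinguishes the native tetramer from small non-native associates, calorimetry reveals lost folded protein through a missing melting transition, and circular dichroism reports secondary structure. Concentrated cyclodextrin can improve recovery while lowering melting temperature and helix content.

The evidence on protective doses covers few proteins, so establish them anew for each protein and stress. Retained activity requires a separate enzyme assay.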